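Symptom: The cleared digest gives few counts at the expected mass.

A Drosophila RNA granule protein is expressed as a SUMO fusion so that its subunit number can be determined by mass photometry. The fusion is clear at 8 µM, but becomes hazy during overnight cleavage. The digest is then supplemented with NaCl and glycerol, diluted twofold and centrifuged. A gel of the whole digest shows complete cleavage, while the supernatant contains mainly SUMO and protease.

Likely cause: The freed protein condensed and went into the pellet. Some condensates, including those of yeast Edc3 and Pat1, withstand salt and glycerol but dissolve in arginine. They also form below 1 µM, so twofold dilution is unlikely to help. Waiting overnight raises the amount of arginine needed.

Remedy: Restart from tagged stock, screen arginine, and add it early.

1. Cleave only a small portion, at the working concentration, in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.
2. Within an hour of haze appearing, bring aliquots to 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine, with protein concentration equal. Include high salt and glycerol tubes.
3. Inspect by microscopy, spin, and run a gel. Divide the cleaved protein's supernatant band intensity by that of an equal unspun volume. Select the lowest dose giving a ratio near one.
4. Confirm that the protease tolerates that dose, then cleave the main batch in it. Include it during chromatography and clarification, or droplets may return.
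5. Alternatively, if a trial pellet redissolves, cleave without additive, pellet promptly, rinse briefly and resuspend immediately in arginine. A more concentrated stock may need more. Clarify, and save every fraction until the protein is located.
6. Measure that day, diluting just before acquisition. Match the residual arginine in the blank and calibrants.
7. Compare two residual concentrations, since arginine can weaken native oligomers. A clear solution does not prove native folding, so check mass, aggregates and ideally binding against protein that never condensed.

Limits: These doses are starting points based on imaging of a few yeast proteins, and your gel must establish the yield for the fly protein. Use salt if it works on fresh droplets. The old pellet may be unrecoverable.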